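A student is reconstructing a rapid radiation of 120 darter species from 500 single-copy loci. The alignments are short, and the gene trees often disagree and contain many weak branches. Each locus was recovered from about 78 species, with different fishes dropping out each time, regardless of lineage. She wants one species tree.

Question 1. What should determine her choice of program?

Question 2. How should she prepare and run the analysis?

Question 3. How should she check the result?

Answer 1. Measure the fraction of species missing per gene, and see how the absences fall across clades. Here the fraction is 1 − 78/120, or 35%, and the absences are scattered. The usual choice, hybrid weighted ASTRAL, is therefore right. It discounts unreliable quartets and generally beats unweighted ASTRAL-III with 20–60% randomly missing.

That advantage can reverse near 80%, which for her would mean only 24 species per locus. Such data would call for Asteroid and unweighted ASTER alongside ASTRAL-III, which can itself struggle above 90%. Loci limited to particular clades would point to support-weighted ASTRID. Her data fit neither description, so she can proceed normally.

Answer 2. She should leave weak branches uncollapsed, because the weighting already reduces their influence. Next she should compute aBayes support on every gene tree, in preference to bootstrap or SH-like values. Each value s is converted to (3s − 1)/2, so that one third becomes zero and one stays one. She then runs hybrid weighted ASTRAL on the 500 trees, supplying both the converted supports and the branch lengths.

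Answer 3. She should build a second tree with support-weighted ASTRID, which takes roughly a hundredth of the time. For each pair of species, it adds up the supports along the path between them, counting terminal branches as one. It averages that distance over the genes containing both species, imputes any pairs never seen together, and builds a balanced minimum evolution tree. ASTRID is not statistically consistent under random deletion, so it serves here as a second opinion. She can also run ASTRAL-III on the original gene trees. Finally, she should present the hybrid weighted ASTRAL tree and mark any clades that the other analyses contradict.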